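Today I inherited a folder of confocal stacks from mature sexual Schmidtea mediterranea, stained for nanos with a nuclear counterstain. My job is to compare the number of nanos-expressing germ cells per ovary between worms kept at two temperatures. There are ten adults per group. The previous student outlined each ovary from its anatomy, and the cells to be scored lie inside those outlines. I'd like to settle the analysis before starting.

I should count the nanos-positive cells within each outline and compare the groups as planned.

I did pause over whether nanos is enough to identify them. It falls short in newly hatched animals, where over half the labeled cells in the ventral area beside the brain lack piwi-1 and are probably somatic. Female counts there come out around 2.5 times too large, though male counts don't suffer. With hatchlings I would require piwi-1 in the same cell, and I wouldn't rely on klf4l, which picks up only a little over half the female germ cells.

But these are adults, and I am scoring inside formed ovaries, where the large majority of nanos cells are germ cells. Yolk progenitors also express nanos at this age, but the outlines keep them out. I have no reason to restain, and a hatchling correction would wrongly shrink my numbers.

I'll hide the temperature labels, count each nucleus once through the stack, and average the two ovaries per worm. Then I'll report the group difference with a confidence interval, treating worms as the replicates.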